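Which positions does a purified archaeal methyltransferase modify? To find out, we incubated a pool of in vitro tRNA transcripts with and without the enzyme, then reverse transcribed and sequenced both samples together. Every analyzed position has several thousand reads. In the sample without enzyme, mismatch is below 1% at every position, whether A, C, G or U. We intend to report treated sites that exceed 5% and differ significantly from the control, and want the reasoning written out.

A calling rule follows from the two ways a mismatch can arise.

1. Suppose a fraction f of molecules is modified at a site. Modified molecules are misread with probability m, and unmodified ones with probability b. The expected mismatch rate is r = fm + (1 − f)b.

2. With k mismatches among n reads, estimate r as k/n. Its sampling error is about √[r(1 − r)/n]. More reads shrink this error but leave b unchanged.

3. An unmodified site has r = b, so a useful cutoff must clear the values that b takes across sites. This is where one cutoff can fail. In OTTR-seq of cellular archaeal tRNA with BoMoC, apparently unmodified G and C often exceed 5%, and the noisier sites pass even a base-specific test. Such data call for cutoffs of 10% at G/C and 5% at A/U, in addition to significance.

4. Here b has been measured directly on the same sequences, processed in the same way. It stays under 1% for all four bases. At b = 0.01 and n = 2,500, the sampling error is about 0.2 percentage points, far too small to carry an unmodified site to 5%. The planned uniform cutoff is therefore sound. Raising it for G and C would only risk losing partly methylated targets.

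5. Proceed as intended. At each position, compare mismatched and matched counts between treated and control samples with a one-sided Fisher's exact test. Apply Benjamini–Hochberg adjustment, and report sites with adjusted p < 0.05 and a treated rate above 5%.

6. Interpret the calls through the first equation. Because r depends on both f and m, it is not itself the fraction methylated. If m is close to b, as it usually is for ribose methylation, even a fully modified position will go uncalled.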